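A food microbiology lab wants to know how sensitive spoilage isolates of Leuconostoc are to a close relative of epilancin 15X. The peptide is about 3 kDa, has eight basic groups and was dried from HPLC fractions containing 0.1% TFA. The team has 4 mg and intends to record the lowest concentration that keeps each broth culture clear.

The right preparation follows from the powder's history. On the column, the basic groups are protonated and trifluoroacetate balances their charge. A vacuum removes neutral TFA but leaves these counterions behind. The cultures would therefore receive the trifluoroacetate salt, a form that can substantially understate an epilancin's activity without the anion itself affecting growth. Sensitive isolates could appear tolerant.

To evaporate, trifluoroacetate needs a proton, and the peptide needs a replacement anion. HCl supplies both. Since 2 mM acid contains 2 µmol per mL:

Volume for one equivalent (mL) = µmol of peptide × basic groups ÷ 2.

Here, 12 mL provides about two equivalents. Dissolve the powder in that volume, freeze it in liquid nitrogen and dry it overnight on the lyophilizer. One pass may leave some trifluoroacetate, so complete three or more. Afterward, take up the solid in sterile water, quantify it and prepare the dilutions.

The gain for this peptide and organism is an extrapolation from epilancin 15X. Holding back a little starting material allows a replicated, equimolar test of both salts.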